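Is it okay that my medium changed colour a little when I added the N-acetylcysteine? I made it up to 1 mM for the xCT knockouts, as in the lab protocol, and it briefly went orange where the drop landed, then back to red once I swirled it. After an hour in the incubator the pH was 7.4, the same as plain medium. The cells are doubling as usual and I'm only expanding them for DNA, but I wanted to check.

Yes, that's fine. N-acetylcysteine is acidic, so the phenol red turned orange where the concentrated drop briefly lowered the pH. Swirling diluted it, and the medium's bicarbonate buffer easily handles 1 mM.

Your pH matches plain medium and the cells are doubling normally, so there is nothing to change. Carry on with the lab protocol and harvest your DNA as planned. Just keep the supplement in until then, since xCT knockouts rely on it for cysteine.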